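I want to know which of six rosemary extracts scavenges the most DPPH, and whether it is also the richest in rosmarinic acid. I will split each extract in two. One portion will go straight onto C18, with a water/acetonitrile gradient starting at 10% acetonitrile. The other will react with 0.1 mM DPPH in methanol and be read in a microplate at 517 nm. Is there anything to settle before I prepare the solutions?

A watery, unbuffered gradient on C18 matters when DPPH itself is injected, since the run can convert the radical to DPPH-H and mimic scavenging. My column will only see extract. The radical stays in the plate, so the gradient cannot touch it, and I have no reason to raise its concentration.

I will subtract each extract's colour blank and calculate percent inhibition as 100 × (1 − corrected sample absorbance/DPPH-only absorbance). I am going ahead at 0.1 mM and comparing that ranking with the rosmarinic acid contents.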